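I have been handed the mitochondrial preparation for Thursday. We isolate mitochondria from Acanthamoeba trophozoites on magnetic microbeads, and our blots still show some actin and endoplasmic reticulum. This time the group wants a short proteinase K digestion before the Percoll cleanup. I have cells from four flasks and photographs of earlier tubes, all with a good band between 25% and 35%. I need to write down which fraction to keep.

My first thought is that digestion might free the beads and make the band rise. But these mitochondria reach the same interface with or without beads. What probably matters more is the light membrane from other organelles that clings to them. If I cut its protein tethers, they lose their floats. I should therefore expect intact mitochondria one step lower, at 35%/50%. Following the photographs could cost me most of the preparation.

That means I need a dense layer to catch them. I will mix equal volumes of stock Percoll and double-strength buffer to make 50% in 0.28 M sucrose, then dilute with isotonic buffer for the other steps. Each tube gets 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

I will wash out the protease inhibitors and set aside an undigested portion. The rest gets 10 minutes of proteinase K at room temperature, titrated to cut surface proteins while sparing those in the intermembrane space. Then I will chill it, add PMSF to 0.5 mM and two volumes of cold buffer with inhibitors, pellet at 12,000 g for 6 minutes, and resuspend gently.

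Both portions go on matching gradients in the swinging-bucket rotor, at about 42,000 g for 60 minutes at 4 °C. Using a needle through the wall, I will draw about 2 mL from each main band and save the other interface separately. Each fraction gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g.

Position alone will prove neither purity nor damage, so I will blot both interfaces for mitochondrial and contaminant markers and check integrity by protease protection. The shift is known from only one strain, and the float explanation is untested. My own two tubes will settle what I keep.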